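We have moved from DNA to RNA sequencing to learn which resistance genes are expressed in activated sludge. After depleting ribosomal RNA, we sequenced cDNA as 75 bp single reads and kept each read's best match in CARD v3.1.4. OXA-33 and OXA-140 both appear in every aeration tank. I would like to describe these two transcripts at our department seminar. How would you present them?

You probably have one transcript, OXA-4. In that release, OXA-33 and OXA-140 are shortened, otherwise identical copies of OXA-4, and cDNA reads tie among them just as DNA reads do.

Align both references against the entire OXA-1 family, checking length and identity, and pool their reads under the full allele that contains them. Do not default to OXA-1 because it is familiar. Next, assemble the transcripts and check the complete coding sequence at the positions separating alleles. If coverage is too patchy, present "an OXA-1 family transcript, most likely OXA-4" and list both original labels.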